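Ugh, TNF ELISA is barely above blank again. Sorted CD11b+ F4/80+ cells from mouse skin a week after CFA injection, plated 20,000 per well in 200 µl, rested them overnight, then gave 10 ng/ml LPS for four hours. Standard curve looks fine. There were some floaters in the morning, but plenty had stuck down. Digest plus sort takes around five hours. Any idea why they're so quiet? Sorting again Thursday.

My best bet is too few cells in too much medium. You're at 100,000 per ml before losses, and four hours is a short collection for cells recovering from a long sort. On Thursday, plate 50,000 in 100 µl, pooling mice if necessary, or 20,000 in 50 µl in a half-area plate. Give 100 ng/ml LPS in medium with serum, and collect separate wells at six hours and overnight.

Next is your gate. In inflamed skin, Ly6G+ cells can be F4/80+, look mononuclear and make little TNF, and they may be a large share of your sort even a week after CFA. Add Ly6C and Ly6G (clone 1A8, since Gr-1 binds both), check that share and sort the Ly6G negative cells. Gate out Siglec-F positive eosinophils too. Either population could be your floaters.

Then there's survival, since attachment doesn't guarantee health. Keep the cells cold after digestion, use a viability dye and a 100 µm nozzle, and collect into medium with 20% serum.

A week of CFA may also have left the macrophages tolerant, or your LPS may have weakened. To separate these, run peritoneal or marrow-derived macrophages at the same density, with old and fresh LPS, both well vortexed. If only the fresh LPS works, replace your stock. If both work, do a live/dead stain on the skin cells: plentiful, live but silent Ly6G negative cells suggest tolerance.

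Should the ELISA stay flat, stimulate the fresh digest for four hours with LPS plus brefeldin A and stain for intracellular TNF alongside the same surface markers, which avoids the sort altogether.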